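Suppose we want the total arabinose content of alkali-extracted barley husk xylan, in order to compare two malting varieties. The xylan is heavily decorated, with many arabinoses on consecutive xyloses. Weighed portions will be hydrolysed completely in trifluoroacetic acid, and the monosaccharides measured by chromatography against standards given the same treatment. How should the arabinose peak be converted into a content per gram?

An arabinose is counted only if it is released, so measured arabinose equals the total multiplied by the fraction freed and recovered. In grass xylan fragments, at least one GH62 arabinofuranosidase lowers that fraction by leaving adjacent arabinoses attached. Enzymatic assays therefore call for a separate GH51 digest and, since labs' results vary, a check on known fragments.

Here, acid frees arabinose whatever its neighbours, and the treated standards correct for degradation. The corrected fraction is effectively one. Divide the calibrated amount of arabinose by the xylan's dry mass and compare the varieties directly.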